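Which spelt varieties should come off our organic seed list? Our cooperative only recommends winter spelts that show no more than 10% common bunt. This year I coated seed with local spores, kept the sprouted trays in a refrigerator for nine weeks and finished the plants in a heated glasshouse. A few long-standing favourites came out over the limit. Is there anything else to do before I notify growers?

Delisting them now could cost growers varieties that resist bunt perfectly well on farms. Your limit is a field criterion, and prolonged refrigeration followed by indoor growth can raise infection in some varieties much more than in others. The evidence is limited and comes from bread wheat, so check it in your spelt. Sow replicated autumn plots with the same spores for two seasons, including a susceptible check that should reach about 50% or more. Delist varieties that repeatedly exceed 10% bunted heads outside, and record the glasshouse failures as unconfirmed meanwhile.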